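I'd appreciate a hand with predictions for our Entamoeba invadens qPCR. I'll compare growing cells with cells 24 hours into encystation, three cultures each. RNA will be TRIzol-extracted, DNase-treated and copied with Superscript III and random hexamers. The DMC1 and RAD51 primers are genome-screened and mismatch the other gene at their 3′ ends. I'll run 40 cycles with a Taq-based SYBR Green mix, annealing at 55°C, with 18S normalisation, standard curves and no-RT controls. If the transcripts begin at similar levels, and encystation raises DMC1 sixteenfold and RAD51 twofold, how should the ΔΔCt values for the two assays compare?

Because DMC1 and RAD51 are paralogues, the first thing to consider is whether one assay could pick up the other transcript and pull the two results together. After induction, DMC1 would be about eight times as abundant as RAD51. To shift the RAD51 result by half a cycle, your RAD51 primers would need to detect DMC1 at roughly 6% of their proper yield. That is unlikely with your design. Taq cannot proofread away a 3′ mismatch, and both mismatched primers must extend to create an amplifiable product. Even at 55°C, that should keep cross-amplification well below the level that matters. Running 40 cycles may reveal late background, but does not alter an earlier threshold crossing.

The other consideration is whether 18S stays constant as the cells encyst and reorganise their ribosomes. A twofold change in 18S relative to the RNA pool would move both ΔΔCt values by one cycle, which matters for the modest RAD51 response. However, rRNA makes up most of total RNA in both states, so a shift that large is unlikely, and random hexamers are appropriate for copying it. Any shift would also affect both assays equally, leaving the gap between them intact.

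Taking ΔΔCt as encysting minus growing, you should see about −4 for DMC1 and −1 for RAD51. DMC1 will therefore be about three cycles more negative, corresponding to eightfold greater induction. Those values assume near-perfect doubling. If your standard curves show 90% efficiency, expect about −4.3 and −1.1, and use the measured efficiencies to recover the sixteenfold and twofold changes.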